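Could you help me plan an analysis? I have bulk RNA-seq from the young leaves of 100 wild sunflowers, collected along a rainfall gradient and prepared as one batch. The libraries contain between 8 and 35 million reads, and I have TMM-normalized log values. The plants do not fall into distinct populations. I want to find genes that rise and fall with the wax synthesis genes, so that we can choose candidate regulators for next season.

A quick ranking could nominate regulators whose only link to wax genes is a shared response to library size, and miss real ones that respond oppositely. Many counts are not proportional to library size, even within a batch whose PCA looks clean. TMM supplies one factor per plant, so it should be vulnerable, although that is an inference you need to test.

1. Sum the filtered raw counts per plant and take the log, L.
2. Calculate each normalized gene's Spearman correlation with L. For 100 plants, only about one in twenty should exceed 2/√100 = 0.2 in either direction. Plot the wax genes against L too.
3. If there is little dependence, keep your values. Otherwise, fit log expression = a + bL separately for every gene, and correlate the residuals. This is a reasonable fallback because you lack the homogeneous groups needed for RUV-III with pseudo-replicates.
4. Plot L against rainfall. If they move together, correction may erase real drought biology.
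5. Verify the leading candidates by qPCR before planting.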